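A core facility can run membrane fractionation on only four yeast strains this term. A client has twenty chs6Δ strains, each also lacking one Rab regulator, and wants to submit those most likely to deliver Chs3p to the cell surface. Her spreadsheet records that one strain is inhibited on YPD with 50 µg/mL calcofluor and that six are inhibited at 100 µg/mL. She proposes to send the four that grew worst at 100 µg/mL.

**Question 1. Does her ranking identify the best strains to fractionate?**

It may not. At 100 µg/mL on YPD, trafficking mutants can be inhibited although their chitin has not increased, presumably through other defects. Those strains would waste her slots. The lower dose has the opposite weakness, since partial suppressors can appear completely resistant on YPD. She needs to reassess all twenty.

**Question 2. Which plates would give a better shortlist?**

She should use neutral-buffered synthetic complete medium with about 50 µg/mL calcofluor. Chitin production is reportedly greater on this medium, which may bring weak effects into view.

A liter requires 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar, sterilized in 900 mL. Once it cools, she adds 100 mL sterile 0.7 M potassium phosphate, pH 7.0, to prevent dye precipitation, and then the calcofluor. She also pours plates lacking dye.

Her references are wild type, chs6Δ, strongly restored chs6Δ apl2Δ, weakly restored chs6Δ apl6Δ and the nonspecific control chs6Δ apl1Δ. The conditions have little validation beyond YPH499, so she pilots them, choosing the smallest dose that resolves the apl6Δ double mutant from chs6Δ without inhibiting the apl1Δ double mutant. She then spots tenfold dilutions, scores days two and three at 30°C, and shortlists strains with repeatable, dye-dependent inhibition relative to chs6Δ.

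**Question 3. How should she make the final choice?**

She should quantify chitin in shortlisted and borderline strains. She treats 35–50 mg of cells with 6% KOH (95°C, 90 minutes), washes the pellet, and digests it with chitinase (pH 6.0, 37°C, 18 hours). The borate and dimethylaminobenzaldehyde reaction, read at 570 nm against 0–2 mM standards, gives the N-acetylglucosamine concentration. Multiplying mM by digest volume in µL and dividing by cell mass in mg gives nmol/mg. After normalizing to wild type, she submits strains that consistently exceed chs6Δ in independent experiments, leaving room for that parent as a fractionation control.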